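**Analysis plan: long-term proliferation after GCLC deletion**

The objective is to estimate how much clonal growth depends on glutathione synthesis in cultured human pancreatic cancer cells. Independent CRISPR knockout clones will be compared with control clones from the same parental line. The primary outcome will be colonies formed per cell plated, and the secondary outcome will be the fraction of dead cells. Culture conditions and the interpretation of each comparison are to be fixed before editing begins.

Clones will be derived in DMEM with 7.5% FBS, 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol, and verified by immunoblotting and sequencing. Ordinary medium is unsuitable because most unsupplemented knockouts of this kind die within three to four days. The death is partly caspase-dependent, and vitamin E does not prevent it. The two supplements largely do, while intracellular glutathione remains depleted.

For the primary outcome, we will seed 1,000–3,000 cells per 60 mm dish and stain with 5% Giemsa on days 10 and 17. Both days will be reported, since knockouts grow more slowly.

Results differ between labs, so the secondary analysis will compare propidium iodide staining at 72–96 hours with both supplements, no supplement, or 10 µM vitamin E alone. An xCT knockout will verify vitamin E activity. Unexpected rescue will prompt BODIPY C11 confirmation of lipid peroxidation and added ferroptosis protection. We expect protection only from glutathione plus β-mercaptoethanol, and will run the primary comparison with both genotypes in that medium.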